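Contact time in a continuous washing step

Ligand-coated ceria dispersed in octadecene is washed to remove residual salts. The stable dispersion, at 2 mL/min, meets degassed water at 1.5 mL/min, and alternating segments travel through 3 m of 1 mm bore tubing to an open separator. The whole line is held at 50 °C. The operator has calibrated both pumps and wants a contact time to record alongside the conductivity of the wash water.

A residence time calculated from pump rates is reliable provided that the fluids keep approximately the same volume along the tube. That condition fails when water accompanies a ceria synthesis mixture through unpressurized zones at 120 °C and 180 °C. In such a reactor, boiling is welcomed because steam appears to prevent clogging, and transit has to be measured with a tracer.

This washing line never exceeds 50 °C, far below the boiling point of either liquid. No steam forms, and the ordinary calculation applies.

Use t = πr²L/Q, where r is the internal radius, L is the length and Q is the sum of both flows. A radius of 0.05 cm and a length of 300 cm enclose about 2.36 mL. Dividing by 3.5 mL/min gives 0.67 minutes, or about 40 seconds, which the operator can record as the mean contact time. If longer washing is required, doubling the length or halving both flows will double that time. The separator can remain open to the atmosphere.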